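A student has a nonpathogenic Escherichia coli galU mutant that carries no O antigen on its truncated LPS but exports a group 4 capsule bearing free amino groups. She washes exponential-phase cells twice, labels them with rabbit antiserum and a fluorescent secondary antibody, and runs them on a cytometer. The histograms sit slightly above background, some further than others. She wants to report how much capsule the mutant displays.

**1. Can she conclude that the mutant has little capsule?**

No. With no LPS anchor, the polymer is probably coming off during washing and staining, so live cells can look dim and variable even when well encapsulated. She should fix them in dilute formalin before the first wash. The amino groups may seem a reason to avoid aldehydes, but polyclonal binding can survive, and those groups probably let formaldehyde link the chains to each other and to surface proteins. Fixing only after staining comes too late.

**2. How should she repeat the measurement?**

She should dilute an overnight culture to OD600 0.05, grow it to 0.5 and pellet it once, gently. The unwashed pellet goes straight into PBS with 0.5% formalin (about 0.2% formaldehyde) at 2 × 10^7 cells/mL. Tris, glycine and BSA must be left out because they consume fixative.

After overnight agitation at room temperature, she washes the cells and adds antiserum for one hour at 4°C, titrating from 1:500 to 1:10,000 for the best separation from a polymer-negative strain. She washes in PBS with 1% BSA, adds secondary antibody for one hour on ice, washes again and post-fixes in 4% formalin in PBS for 20 minutes on ice. She then acquires and reports mean fluorescence minus the secondary-only mean.

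**3. How will she know that the change helped?**

The evidence covers one polymer with polyclonal serum, so she should split several independent cultures and stain them live and fixed, including the negative strain and preimmune serum under both treatments. A stronger, steadier signal with negative controls justifies fixation. A weaker one suggests epitope damage and calls for shorter fixation. Dot-blotting the washes tests for shedding, and exclusion of an antibody against a periplasmic protein supports a surface location.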